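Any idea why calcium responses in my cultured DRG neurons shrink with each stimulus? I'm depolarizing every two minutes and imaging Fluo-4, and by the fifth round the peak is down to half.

My best bet is incomplete recovery between stimuli, especially if you're using long applications of high potassium. Calcium channels inactivate, and DRG neurons can take several minutes to clear a large load. Try 50 mM KCl for about five seconds, with fast washout and five minutes between rounds.

Look at the raw fluorescence before each stimulus, since the baseline helps separate the main causes.

1. If the baseline climbs, calcium probably hasn't cleared. Shorter pulses and longer rests should help, and check that the bath really exchanges within seconds. Recalculating F0 before each pulse exaggerates the decline, so compare the raw peaks too.

2. If baseline and peak fall together, suspect bleaching or dye loss. Reduce the excitation, image at 1 to 2 Hz and close the shutter between trials. If fluorescence also falls in the dark, the cells are exporting dye, which room temperature slows. Probenecid at about 1 mM helps too, but it activates TRPV2, so use it cautiously in sensory neurons.

3. If the baseline is steady and only the peaks shrink, channel inactivation or depletion of a store contribution is more likely. Both should improve with rest. If you're depolarizing through a whole-cell pipette, suspect channel rundown and include 4 mM MgATP and 0.3 mM GTP, or use perforated patch.

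4. If the baseline stays high and neurites bead, the cells are being damaged. Cut the light and load more gently, with 1 to 2 µM Fluo-4 AM for 30 minutes followed by a 20 minute wash.

The quickest test is to run your five stimuli, rest the cells for ten minutes in the dark, and stimulate again. A restored response means the interval was too short. If it stays small, use a fresh coverslip and image only the first and fifth stimuli. A preserved fifth peak then implicates the light.

Some decline may remain. For drug experiments, discard the first response and compare against time-matched vehicle controls, and switch to Fura-2 if dye loss remains the obstacle.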